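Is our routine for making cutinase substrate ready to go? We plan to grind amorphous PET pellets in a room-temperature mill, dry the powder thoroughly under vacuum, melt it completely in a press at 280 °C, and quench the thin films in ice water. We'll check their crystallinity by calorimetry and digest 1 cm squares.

Best answer. Most people would ask about moisture breaking chains in the hot press, but your vacuum drying covers that.

The combination of grinding and a crystallinity-only check does resemble a known trap, in which processing stiffens disordered chains without making crystals. Milling PET can replace its mobile amorphous fraction with a rigid one that enzymes digest less readily, probably because of frictional heat. For that to spoil an assay, the structure left by the mill has to survive until the enzyme arrives. Yours doesn't, because complete melting erases it. The films' structure is set by the quench, and they aren't ground afterwards.

Go ahead as written. Keep film thickness and quenching consistent, confirm low crystallinity as planned, and include the usual enzyme-free blank.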